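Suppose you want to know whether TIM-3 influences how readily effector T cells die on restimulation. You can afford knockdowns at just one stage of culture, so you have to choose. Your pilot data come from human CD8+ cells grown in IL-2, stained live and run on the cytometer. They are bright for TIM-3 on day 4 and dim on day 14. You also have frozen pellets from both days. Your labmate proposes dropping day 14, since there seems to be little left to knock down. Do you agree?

You can't decide yet, because that antibody only reached the outside of the cells. Older effectors can store much of their TIM-3 internally, so you might be dropping the stage with the most protein. Nor does a dim surface prove that the protein is idle. Knockdown can deplete a pool that a blocking antibody never reaches.

So first lyse those pellets and immunoblot for TIM-3 with a loading control. Then, in your next culture, surface-stain two tubes per donor on each day. Fix, permeabilize and block both, and restain just one with the same conjugate, titrated against negative cells. That tube gives you the total, and its partner gives you the surface. Subtract matched backgrounds from the medians and divide day 14 by day 4 for each readout.

If the total holds or climbs while the surface drops, your labmate's argument fails, and day 14 remains a good candidate. The evidence for this behavior is narrow, so make sure your blot and flow totals agree before you spend the money.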